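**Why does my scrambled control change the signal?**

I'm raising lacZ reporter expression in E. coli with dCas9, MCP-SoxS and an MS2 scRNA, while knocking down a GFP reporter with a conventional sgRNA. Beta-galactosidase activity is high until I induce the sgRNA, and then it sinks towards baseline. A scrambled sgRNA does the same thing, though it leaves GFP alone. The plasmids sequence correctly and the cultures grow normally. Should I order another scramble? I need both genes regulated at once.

Another scramble will probably behave identically. The likely culprit is the sgRNA backbone, which seems to load into dCas9 more effectively than your scRNA. A guide needs no DNA target to tie up the protein.

At equilibrium, the share of dCas9 holding your activator is roughly Ka·A/(1 + Ka·A + Kr·R). A and R are the free activating and repressing guide concentrations, and Ka and Kr are their affinities. If Kr is much larger than Ka, a little sgRNA makes that share collapse.

**The main fix is to give all your guides an identical MS2 scaffold**, for example b2 with one hairpin at the 3′ end. Include the scrambled control.

Then let location decide what each guide does. The lacZ guide belongs about 81 bases upstream of the transcription start, and the GFP guide belongs downstream of its promoter, where bringing in SoxS does not prevent repression. Verify the knockdown at your particular site.

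Next, make sure there is enough MCP-SoxS to serve both guides. Models suggest that more of it lifts basal as well as activated expression, so track both. Express the guides modestly from promoters with little leak, because dCas9 can still run short.

Finally, assay both reporters uninduced, with each guide separately and with the two together, then repeat using the rebuilt scramble. Inducing it should no longer affect lacZ activation. If it does, turn down the repressing guide as far as adequate GFP knockdown allows. Poor activation that requires the repression site but no induction points to leak instead.

Trimming four bases off the sgRNA spacer may ease your present symptom, but it fails when the guides regulate the same gene. Extra dCas9 probably gives only partial relief, and too much is toxic.

Some labs run mixed scaffolds successfully, and the affinity gap has not been measured directly, so trust your repeated control over my explanation.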